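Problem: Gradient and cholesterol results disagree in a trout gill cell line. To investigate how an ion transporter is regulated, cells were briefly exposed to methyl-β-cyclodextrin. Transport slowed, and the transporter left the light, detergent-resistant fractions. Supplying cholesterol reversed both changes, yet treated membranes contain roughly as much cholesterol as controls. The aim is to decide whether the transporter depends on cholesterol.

Possible cause: Cyclodextrin extracts several kinds of lipid. Under mild conditions, phosphatidylcholine and sphingolipids may decline while overall cholesterol holds steady. Added cholesterol might restore membrane order anyway, so successful rescue does not reveal what was extracted.

Remedy: Determine which lipids changed. Steps 3 and 4 matter most.

1. Alongside the gradient cultures, set up vehicle, treatment, add-back and recovery without cholesterol for the same length of time. Perform at least three independent experiments.
2. Wash and disrupt the cells without detergent, clear the nuclei, and spin at 100,000 × g for one hour. Assay the pellet for protein and cholesterol. Blot total transporter and flotillin to tell relocation from loss.
3. Make chloroform and methanol extracts from every condition. Measure phosphatidylcholine and sphingolipids by mass spectrometry, or by thin-layer chromatography with standards and densitometry in the linear range.
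4. Convert each lipid to an amount per milligram of protein, then calculate fractional loss as 1 − treated/vehicle. Avoid relying on percentages of total lipid, since a fall in one class raises the others' shares.
5. Run gradients at the existing dose even if cholesterol stays level. For transporter and flotillin, divide light-fraction signal by the total across fractions.

Interpretation: Cholesterol loss is a supported cause when it is the only lipid to fall and add-back returns both it and the phenotype to baseline. When other lipids fall or go unmeasured, record the effect as cyclodextrin-sensitive and reversed by cholesterol loading. Suspect compensation if rescued cells have excess cholesterol or remain short of other lipids. To establish cholesterol's role, reduce its synthesis and look for the same shift.

Limits: Evidence is sparse and mixed, so use these measurements to learn what happens in gill cells. Bulk membranes can mask depletion confined to the plasma membrane. Also, parallel changes in flotation and transport do not show that one caused the other.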